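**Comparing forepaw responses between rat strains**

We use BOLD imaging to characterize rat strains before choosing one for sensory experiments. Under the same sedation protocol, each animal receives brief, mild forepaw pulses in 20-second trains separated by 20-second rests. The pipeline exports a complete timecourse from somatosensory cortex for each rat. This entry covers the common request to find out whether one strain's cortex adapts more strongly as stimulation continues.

The pulses arrive faster than the BOLD response can recover. Any undershoot from one pulse subtracts from later responses, lowering the plateau while largely sparing the initial peak. Strains with identical onset responses and identical adaptation can therefore have different plateaus, and a late-to-early ratio will not correct this.

1. Convert each trace to percent change from the 4 seconds before onset. Check that the signal has recovered by then, because a lingering dip biases every measurement.
2. Choose windows on the trace pooled across strains, so that group differences do not guide the choice. Start from 4–6 seconds after onset for the transient, 12–20 for the sustained response and 26–30 for the offset. Rat responses are often faster, so move the windows as needed, keeping the transient early enough to escape undershoot.
3. Average each window per rat. Compare strains on all three and on sustained minus transient. Unequal transients suggest that responsiveness or gain contributes.
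4. If offsets may differ, repeat the sustained comparison in offset-matched subgroups, and also fit sustained ~ strain + transient + offset. This step matters most, because a higher plateau paired with a shallower dip may need no adaptation difference to explain it.
5. Simulate that possibility. Convolve an event of 1 for one second and −0.20 for three seconds with a single-gamma filter, then with the pulse train. Use a filter peaking at 5 seconds, or earlier if the rats' responses require it. Include no adaptation, vary only the negative amplitude to approximate each strain's offset, and see whether the gap appears. The answer is qualitative because the parameters are not unique.
6. Favor altered adaptation only if the gap persists with comparable transients and offsets, judged by confidence intervals. Both mechanisms can coexist, and adjustment can remove real effects that share a cause with the undershoot.

The supporting evidence is thin, so inspect the dips in your own preparation.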